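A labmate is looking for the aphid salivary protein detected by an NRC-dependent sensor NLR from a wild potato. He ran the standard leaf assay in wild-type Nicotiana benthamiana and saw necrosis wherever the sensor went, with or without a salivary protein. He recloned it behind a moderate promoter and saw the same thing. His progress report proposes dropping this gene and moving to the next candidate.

It is too early to drop it. Both attempts paired the potato sensor with N. benthamiana's NRC helpers, which a genuine resistance protein from another species can activate unprompted. Changing the promoter never tested that pairing.

He should infiltrate the sensor by itself into nrc2/3/4 plants beside wild type. If only the knockout survives, he should do all further work there, where the resident helpers cannot interfere.

The knockout then needs a substitute helper. He should express each of the wild potato's NRCs from 35S, both alone and with his sensor, and select one that causes no necrosis yet works with an established sensor and effector. Some donor NRCs may fail this test, and experience with the approach is too limited to promise success.

With a suitable helper, he can infiltrate three-part mixtures of sensor, helper and one salivary protein, starting at OD600 0.2 and scoring three days later. Each leaf needs a mixture lacking the salivary protein and the established pair with helper. A real hit will vanish when an unrelated sensor replaces his.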